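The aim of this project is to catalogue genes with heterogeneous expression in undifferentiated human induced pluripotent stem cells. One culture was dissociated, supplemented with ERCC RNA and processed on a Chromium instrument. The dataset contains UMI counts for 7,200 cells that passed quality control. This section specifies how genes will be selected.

Droplets capture molecules at random, leaving endogenous counts approximately Poisson given each droplet's total. Spike-ins can be considerably noisier, so we will discard them and calculate the baseline, since a fitted curve could mask heterogeneity.

Using gene counts k_i and endogenous totals N_i from n cells, we will divide V = ΣN_i(k_i/N_i − M)²/(n − 1) by M = Σk_i/ΣN_i. Simulations from Poisson(N_i × M) will set the threshold at a 5% false discovery rate. Because outcomes elsewhere vary, the analyst must first confirm that weakly expressed genes score near one.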